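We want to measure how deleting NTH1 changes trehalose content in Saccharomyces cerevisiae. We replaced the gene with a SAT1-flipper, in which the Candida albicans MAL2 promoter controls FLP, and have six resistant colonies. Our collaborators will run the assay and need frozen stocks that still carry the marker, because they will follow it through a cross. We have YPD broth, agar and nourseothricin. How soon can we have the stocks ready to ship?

Allow three to five days, a schedule that follows from how the cells must be grown.

A useful stock needs plenty of cells that retain the marker. An overnight in nourseothricin broth would ordinarily supply them, but S. cerevisiae with this cassette grows poorly there. The MAL2 promoter leaks even on glucose, so FLP probably keeps generating sensitive cells, although that explanation is untested. Plain broth would let such cells accumulate, and they would bring no marker to the cross. That leaves selective agar, which does support growth.

Streak the clones on YPD plates with 10 or 75 µg/mL nourseothricin, using a dose that stops the parent. Give them two to three days at 28–30 °C. Spread a colony of each over about 2 × 2 cm of fresh selective agar, wait another one to two days, and scrape into 15% glycerol for storage at −80 °C.

Before shipping, check both junctions by PCR, and use flanking primers to look for the shorter excision product. Ask your collaborators to revive the stocks on selective plates.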